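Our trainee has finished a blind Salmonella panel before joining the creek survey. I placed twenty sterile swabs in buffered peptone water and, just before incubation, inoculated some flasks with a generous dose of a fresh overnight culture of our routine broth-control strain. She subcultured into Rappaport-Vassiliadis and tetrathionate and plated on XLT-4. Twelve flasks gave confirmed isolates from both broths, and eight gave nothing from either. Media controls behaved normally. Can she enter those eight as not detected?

Yes, she can enter them that way.

Two negative broths are doubtful when the cells come from surface water. Such Salmonella can fail in both selective media, possibly because of environmental stress, and still grow when the pre-enrichment is streaked directly onto XLT-4. Your cells, however, went from a fresh culture straight into peptone water, and they belong to the strain you already use to show that these broths support growth. They never spent time in a creek, so there is no reason to add a recovery route for this panel.

Have her record twelve positives and eight samples as not detected, and then open the key. Divide the inoculated flasks she detected by all inoculated flasks, and the blanks she called negative by all blanks. Investigate any missed flask as a likely labeling, transfer or plating error, and any positive blank as a mix-up or cross-contamination.

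If her calls match the key, sign off the exercise. It demonstrates her handling, although it does not measure how well the broths recover cells from real creek swabs.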